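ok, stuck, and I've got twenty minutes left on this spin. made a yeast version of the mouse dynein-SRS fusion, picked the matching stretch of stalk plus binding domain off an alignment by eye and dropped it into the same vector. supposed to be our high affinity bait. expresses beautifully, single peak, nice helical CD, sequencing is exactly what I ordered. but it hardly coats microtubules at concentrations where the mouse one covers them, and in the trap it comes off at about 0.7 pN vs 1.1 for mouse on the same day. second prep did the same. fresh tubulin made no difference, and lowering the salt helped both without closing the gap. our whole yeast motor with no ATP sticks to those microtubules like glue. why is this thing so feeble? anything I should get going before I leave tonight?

Your stalk is most likely in a weak-binding register. The SRS junctions set how the two helices line up, so being a few residues off by eye can weaken binding while expression, CD and gel filtration look perfect. Your whole motor's tight binding also points to the fusion design.

1. While the spin finishes, check your Dyn1 boundaries: 3019–3309 matches mouse 85:82, whereas 3015–3309 gives the weak 89:82 register, which fits your 0.7 pN. If yours is neither, align yeast and mouse on the conserved prolines flanking the binding domain and count out to each SRS junction. Tight constructs have the first helix three residues longer. Look for alignment gaps in either helix.

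2. Order primers tonight for 3019–3309, which should behave like your mouse fusion. For high affinity bait, also make it with K3077C and A3250C. Forming that disulfide stops the helices slipping and gives full strong binding, provided buffers stay non-reducing.

3. Start an overnight culture if you need template plasmid, and snap-freeze this prep as a comparison. Skip a third purification.

Screen small preps by pelleting with about 1 and 5 µM microtubules, alongside mouse and a tube without microtubules, and trap only the best.

If neither improves, or you need reducing agent, graft Dyn1 3097–3220 directly onto SRS's own coiled coil (23 outgoing and 29 return residues, no linkers). This binds tightly but will miss partners that need the stalk. For bait this week, use your nucleotide-free yeast motor or the mouse fusion, though yeast partners may bind mouse poorly.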